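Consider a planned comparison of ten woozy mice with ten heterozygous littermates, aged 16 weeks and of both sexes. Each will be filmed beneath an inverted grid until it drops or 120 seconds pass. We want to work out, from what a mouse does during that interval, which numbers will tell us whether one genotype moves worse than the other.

The natural first choice is hanging time, T. But T = moving time + immobile time, and both genotypes approach 120 s, so T hides the mutants' extra pausing. Next try errors = slips + releases, where a release means hindpaws off with forepaws holding. Controls release roughly twenty times as often, so that term makes health look like failure. Both sums must therefore be split. We then assume that releasing reflects motor ability, which is likely, although exploration may contribute. Score latency, immobility and releases separately and blind, provisionally reading more releases as better and more immobility as worse.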